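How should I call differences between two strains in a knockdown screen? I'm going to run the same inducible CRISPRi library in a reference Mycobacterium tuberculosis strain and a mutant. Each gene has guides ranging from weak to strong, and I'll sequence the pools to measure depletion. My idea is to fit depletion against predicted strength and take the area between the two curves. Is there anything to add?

Add a comparison at zero predicted strength. Some genes that are very sensitive in the reference, and more so in the mutant, show no dose response. Their curves fit poorly, and area can overlook them.

Keep those genes in. With generations matched and strength s scaled from 0 to 1, fit each gene's induced versus uninduced log2 fold changes in each strain. A Bayesian fit of f(s) = B/(1 + exp(−H(s − M))) works, with plateau B, steepness H and midpoint M. Let M go negative and don't pin f(0) to zero, since even the weakest targeting guide can repress. Then calculate f_mutant(0) − f_reference(0). Negative values predict that slight knockdown hurts the mutant more.

Why would area lose them? Possibly both curves sit near a fitness floor, so averaging waters down a gap found only among weak guides. That explanation is unconfirmed, but you needn't settle it to use the second score.

Report as a candidate any gene whose 95% posterior interval excludes zero for either difference, and say which score picked it.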